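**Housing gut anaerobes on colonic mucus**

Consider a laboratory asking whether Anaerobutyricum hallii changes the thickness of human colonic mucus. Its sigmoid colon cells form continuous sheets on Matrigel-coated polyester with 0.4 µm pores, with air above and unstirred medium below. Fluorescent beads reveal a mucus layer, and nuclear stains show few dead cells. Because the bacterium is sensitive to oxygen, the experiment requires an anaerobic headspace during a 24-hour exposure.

Most workers would first seal the cultures they already have. Yet this support fails under anaerobic gas: patches deteriorate within two days, and adding benign bacteria can destroy most of the sheet. The next idea, changing to 8 µm pores, leaves cells unable to form a confluent layer.

The remedy combines large pores with a bonded collagen film about 5 µm thick. It may cushion cells and distribute nutrients between pores, although neither explanation is established.

**Anchoring.** Expose 8 µm polyester (100,000 pores/cm²) to plasma for 5 minutes and 5% aqueous 3-aminopropyltriethoxysilane for one hour. Wash, treat with 1% glutaraldehyde for 30 minutes, and air-dry.

**Casting.** Dilute rat-tail collagen I to 1 mg/mL in PBS containing 20 mM HEPES, 53 mM sodium bicarbonate, and enough NaOH to neutralize the stock's acetic acid. Rest the membrane on silicone and fill a 12 mm diameter mold with 200 µL. After 30 minutes at 37 °C, unmold, dry at 40 °C for 5 hours or longer, and rinse three times in water.

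**Mounting.** Secure the composite to an oxygen-impermeable insert using medical double-sided tape. Follow with 70% ethanol, drying, a PBS rinse, and 500 µL of 1% Matrigel for at least 30 minutes at 37 °C.

**Culturing.** Allow six submerged days and four air-exposed days. Once the apical liquid is removed, maintain 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium containing 20 ng/mL Wnt-3a. Plug inserts inside an anaerobic chamber, incubate normally, and inoculate after verifying apical oxygen below 1%, expected within about 18 hours.

**Checking.** Experience is limited to few donors and brief cocultures, so rehearse the full exposure for each donor on both supports. Map coverage everywhere, because nuclear death ratios overlook holes. Compare mucus against uninoculated composites using 1 µm beads centrally and peripherally. Expect a partly penetrable layer of roughly 100 µm, thinner in the middle.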